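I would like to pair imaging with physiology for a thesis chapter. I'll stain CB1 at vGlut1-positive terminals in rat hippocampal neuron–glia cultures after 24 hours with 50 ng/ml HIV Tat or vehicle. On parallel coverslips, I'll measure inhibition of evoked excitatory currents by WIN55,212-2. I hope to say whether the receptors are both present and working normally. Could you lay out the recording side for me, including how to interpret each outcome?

Base the functional claim on 2-AG and THC as well as WIN. In your preparation, at least one form of Tat cuts 2-AG's potency about fourfold and removes most of THC's effect, with essentially no change in WIN's EC50 or maximum. Normal staining plus a normal WIN curve could therefore describe synapses that respond poorly to their own transmitter. Laboratories disagree about this pattern, so begin by checking it.

1. Use treated and control sister cultures, and stimulate at 0.1 Hz throughout the initial check.

2. In controls, find the concentrations of WIN and 2-AG that give half-maximal inhibition. Start near 8 nM and 0.4 µM, respectively.

3. Test those concentrations, and THC at 1 µM, in both groups. If all three agree, whether normal or weakened, WIN is hiding nothing under your conditions. If WIN is normal but either of the others is weaker, stop relying on WIN alone.

4. Confirm any mismatch with full curves. For 2-AG at 0.5 Hz, cover the expected EC50 values of roughly 0.4 µM in controls and 1.6 µM after Tat. Do not substitute one saturating dose, because high concentrations still inhibit strongly. Test THC across 0.1–1 µM at 0.1 Hz.

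5. If only 2-AG is weaker, give both groups 1 µM JZL184, a monoacylglycerol lipase inhibitor, for 24 hours, and retest 2-AG at 0.2 µM. A deficit that vanishes points to faster breakdown rather than CB1. One that remains, as the Tat deficit does, argues against breakdown by that enzyme.

6. Set the recordings beside the images. The agonist comparisons can reveal reduced function, but they cannot tell you whether receptors are missing or poorly coupled, and staining does not measure signaling.

Write that the receptors work normally only if the 2-AG and THC responses also match controls. Otherwise, report reduced responsiveness, whatever the staining shows.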